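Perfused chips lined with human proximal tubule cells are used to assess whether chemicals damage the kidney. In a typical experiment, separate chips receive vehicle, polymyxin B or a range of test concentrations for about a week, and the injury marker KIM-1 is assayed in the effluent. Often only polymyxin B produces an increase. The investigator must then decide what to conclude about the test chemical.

This pattern leaves injury undetermined. The control validates detection of polymyxin-type damage only, and other chemicals can kill cells without increasing KIM-1 shedding. Because the frequency of such misses is unknown, a negative conclusion requires two further measurements. Viability is measured within the chips of every group by live/dead and nuclear staining of at least three random regions per tubule, and equals 100 × (nuclei − dead cells) / nuclei. Exposure is established by LC–MS/MS of parent and metabolites in influent, effluent and lysates. Only preserved viability with verified exposure supports "no detectable injury."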